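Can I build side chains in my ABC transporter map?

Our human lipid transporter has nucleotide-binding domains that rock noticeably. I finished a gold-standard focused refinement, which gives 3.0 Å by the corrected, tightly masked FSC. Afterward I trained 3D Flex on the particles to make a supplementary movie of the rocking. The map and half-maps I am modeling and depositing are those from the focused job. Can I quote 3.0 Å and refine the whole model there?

Refine the whole model against your focused map, building side chains wherever the density supports them. You can quote 3.0 Å as the global resolution, assuming you read it at the 0.143 threshold.

A clean masked curve can mislead when the half-maps themselves are reconstructed through a shared, learned deformation model. That model may put correlated noise into both, and a tight mask can conceal whatever lies in the solvent. If the unmasked curve reveals this, the flexible map is filtered and reserved for coarse fitting of mobile parts.

Your half-maps, however, were finished before 3D Flex was trained, and it only supplied a movie. It cannot have affected them, so you have no reason to filter more heavily or divide the modeling between two maps.

Carry on normally. Estimate local resolution, sharpen sensibly and run real-space refinement with geometry restraints. The rocking domains may support less detail than the membrane region. Finish with a model-map FSC, and deposit the half-maps and mask along with the main map.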